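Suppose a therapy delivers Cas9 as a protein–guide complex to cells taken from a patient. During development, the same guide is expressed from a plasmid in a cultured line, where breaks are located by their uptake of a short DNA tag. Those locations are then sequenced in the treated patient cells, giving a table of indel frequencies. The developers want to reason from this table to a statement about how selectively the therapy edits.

The table's rows were chosen in one system, but its values come from another. Tag counts roughly reflect cell-line cutting multiplied by capture efficiency, whereas patient-cell indels reflect those cells' own exposure, cutting and repair. These need not scale together across sites. Hence zero tags sets no ceiling on editing, and an entirely negative table can omit edited loci.

Sequence resemblance carries across systems, so use it to add rows. Predict sites genome-wide, tolerating three mismatches within the 19 PAM-proximal bases. Deep-sequence both predicted and tagged sites in treated and control patient cells before claiming selectivity.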